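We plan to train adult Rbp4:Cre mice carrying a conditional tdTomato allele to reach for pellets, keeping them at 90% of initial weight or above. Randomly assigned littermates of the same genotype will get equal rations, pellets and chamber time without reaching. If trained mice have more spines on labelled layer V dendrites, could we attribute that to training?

Whenever one marker defines your cells, consider where else it appears, because a second location can produce effects that you assign to the first. The supposedly nuclear protein c-Jun, for example, also occupies some cells' mitochondria, where it mimics nuclear contamination.

Rbp4:Cre likewise has a second home in liver. Paired with activated MEK1, it yields mice with enlarged livers, possibly systemic inactivity and a risk of death on mild rations, which is why they get only brief fasts.

For that to happen, though, Cre has to switch on something that disturbs the tissue. Yours switches on an inert reporter, which simply makes liver cells fluorescent. Keep your normal feeding protocol, count spines blind, and analyse by mouse. A reliable difference would support an effect of training on those dendrites.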